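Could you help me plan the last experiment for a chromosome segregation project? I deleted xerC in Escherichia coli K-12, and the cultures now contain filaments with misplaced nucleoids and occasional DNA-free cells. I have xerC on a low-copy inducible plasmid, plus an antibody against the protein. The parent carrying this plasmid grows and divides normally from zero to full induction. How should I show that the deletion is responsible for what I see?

Use your plasmid for an ordinary complementation test.

Added copies can mislead when a system depends on a narrow dose or balance of proteins. That is the likely trouble with parB in Pseudomonas aeruginosa, where even an integrant with normal-looking ParA and ParB can remain defective, and repairing the native locus becomes the main test. You are studying an E. coli recombinase, and your parent strain tolerates the plasmid across its induction range. You have no comparable reason to begin with allelic exchange.

1. Prepare four strains: parent and mutant, each carrying either the xerC plasmid or the empty vector. Sequence the insert and keep several independent transformants.

2. Grow all four in the same medium, with the same antibiotic and a modest amount of inducer. Allow enough generations for existing filaments to be diluted out, and sample at the same point in exponential growth.

3. Confirm by Western blot that the complemented mutant makes XerC. This verifies expression, while the phenotypes will tell you about rescue.

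4. Fix the cells, stain with DAPI and score coded slides for filaments, misplaced nucleoids and DNA-free cells. About 1,000 cells will reveal a defect affecting a few percent. Count at least 5,000 to support full recovery. If none of N cells shows a defect, its 95% upper bound is about 3/N, or 0.06% for 5,000.

5. Measure growth separately, since a better growth curve does not establish normal segregation.

If the plasmid returns the mutant to parental behavior and the empty vector does not, conclude that loss of XerC caused the phenotype. You do not need a repaired chromosome to make that claim. If rescue fails despite expression, check for an effect of the deletion on downstream genes, and move the deletion into a fresh parent to test for an unrelated mutation.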